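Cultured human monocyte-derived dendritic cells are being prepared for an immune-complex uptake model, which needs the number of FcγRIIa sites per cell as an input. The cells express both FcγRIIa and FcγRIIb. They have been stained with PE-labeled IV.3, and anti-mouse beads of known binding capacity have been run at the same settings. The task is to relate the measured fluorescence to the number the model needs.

Most people would read saturated IV.3 fluorescence off the bead curve and call it FcγRIIa. But fluorescence reports bound antibody, wherever it sits. With A sites of IIa, B sites of IIb, and occupied fractions g and f, the background-subtracted count is roughly:

N = gA + fB.

Counting requires g near 1. IV.3 only prefers IIa, so that concentration makes f appreciable, and the relative error becomes fB/A. Dilution lowers g as well. Background subtraction leaves fB untouched, as does generic Fc block.

We must therefore drive f toward zero in every measurement tube. Chill cells in azide buffer, add a validated Fc block, and incubate with 10 µg/mL unlabeled 2B6 N297Q, an aglycosylated anti-FcγRIIb, for about 15 minutes. Leave it in during 20 minutes of saturating IV.3, then wash cold. After bead conversion and fluorescence-minus-one subtraction, N approximates A, although bivalent binding can undercount receptors up to twofold.

Not all laboratories see the same cross-reactivity. Test it on fresh blood, where 2B6 should nearly erase B-cell staining and barely change monocytes.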